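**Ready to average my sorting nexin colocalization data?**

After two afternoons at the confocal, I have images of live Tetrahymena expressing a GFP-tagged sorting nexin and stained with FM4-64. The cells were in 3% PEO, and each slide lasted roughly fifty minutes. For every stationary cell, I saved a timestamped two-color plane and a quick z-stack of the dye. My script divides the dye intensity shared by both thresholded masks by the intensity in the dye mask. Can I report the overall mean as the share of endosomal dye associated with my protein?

**Best answer**

That mean could understate the association by treating dye in other compartments as endosomal. During a long stay in PEO, a growing share of Tetrahymena can contain FM4-64-rich bodies resembling multivesicular phagosomes. If a third of the measured dye sits there without your protein, you lose a third of the score. If the bodies glow green, the score could rise instead.

Open the dye stacks alone, with the scores out of sight. Write down a cutoff, then retain only cells with few or no phagosome-sized structures containing internal vesicles. Plain food vacuoles and endosomes bunched at the posterior are acceptable. Resist simply erasing the bodies, as the rest of an affected cell may traffic abnormally too.

Rerun the script on the retained cells and state how many you removed. Only qualitative accounts of this problem exist, so use your timestamps to see whether exclusions or scores change as slides get older. If too few cells remain, repeat the session with frequent fresh mounts and inspect the dye before each capture.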